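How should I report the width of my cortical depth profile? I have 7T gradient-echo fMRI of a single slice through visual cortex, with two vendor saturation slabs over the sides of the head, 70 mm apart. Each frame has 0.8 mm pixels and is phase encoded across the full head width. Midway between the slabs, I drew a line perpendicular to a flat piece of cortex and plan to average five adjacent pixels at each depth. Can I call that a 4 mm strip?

Yes. Five pixels at 0.8 mm make a strip with a nominal width of 4 mm, subject to the ordinary blurring of any MR image.

Width becomes a problem when saturation slabs alone define a line and phase encoding is switched off. Their soft edges then let through signal from well beyond the displayed gap, and it all collapses into one profile. Those experiments need the gap calibrated against a measured line width.

Your frames are phase encoded across the whole head. Any signal surviving near a slab edge is assigned to its own pixels, about three centimetres from your strip, and no tissue lies beyond the field of view in that direction to fold in. Your pixel selection sets the width, so there is no reason to adjust the gap or obtain custom pulses.

Go ahead with your usual analysis. Correct for motion, mark the pial and white matter boundaries, average the five pixels at each depth, and calculate percentage signal change from baseline. Report the pixel size, the slice thickness and the 4 mm averaging width.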